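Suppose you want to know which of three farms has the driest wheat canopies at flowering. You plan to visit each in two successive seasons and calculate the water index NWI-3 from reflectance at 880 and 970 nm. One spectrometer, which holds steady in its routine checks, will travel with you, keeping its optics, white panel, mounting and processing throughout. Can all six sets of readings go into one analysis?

Whenever you pool readings, ask what produced each set. Trouble arises when the equipment changes along with the site or year. In wheat, two versions of one spectrometer model, with different mirrors and gratings, give NWI-3 values that track each other but are offset, and you shouldn't rely on a white panel to close the gap. If each farm had its own instrument, you would read the same plots simultaneously with them before comparing absolute values. Otherwise a hardware difference could pass for a drier crop.

Now look at what travels in our van. It is one stable spectrometer, used in one way at every visit. There is no second setup for it to be offset from, so there is nothing to cross-calibrate.

Go ahead as you normally would. Take your white references and keep up the routine checks. For every plot, subtract the reflectance at 880 nm from that at 970 nm and divide by their sum. Then put all six sets into one analysis of farm and season, with no instrument correction.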